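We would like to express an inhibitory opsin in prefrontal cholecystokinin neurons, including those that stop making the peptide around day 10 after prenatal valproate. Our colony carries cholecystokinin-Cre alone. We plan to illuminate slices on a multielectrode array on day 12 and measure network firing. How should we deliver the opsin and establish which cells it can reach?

Your target population is defined by a signal that some members will stop giving. Whenever affected cells fall out of a readout, the remainder understate what happened. In inflamed macrophage cultures, for instance, ruptured cells cease contributing to a fluorescent oxidant reading, and the response looks weak. Your neurons need not die, so only the counting logic carries over. Verifying delivery through cholecystokinin would omit the changed cells, and you might credit their contribution to normal ones.

Fortunately, Cre can still be present shortly after the marker's transcript and protein become undetectable, possibly because it outlasts them. Stain treated and control pups for Cre and cholecystokinin on day 9. An increased fraction of Cre-positive cells without marker, with no fall in Cre counts, would indicate access. Then inject a Cre-dependent herpes simplex opsin vector at that age, since it expresses within three days whereas AAV takes weeks to peak. Include all transduced neurons in your targeted population, and check leak in Cre-negative littermates.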